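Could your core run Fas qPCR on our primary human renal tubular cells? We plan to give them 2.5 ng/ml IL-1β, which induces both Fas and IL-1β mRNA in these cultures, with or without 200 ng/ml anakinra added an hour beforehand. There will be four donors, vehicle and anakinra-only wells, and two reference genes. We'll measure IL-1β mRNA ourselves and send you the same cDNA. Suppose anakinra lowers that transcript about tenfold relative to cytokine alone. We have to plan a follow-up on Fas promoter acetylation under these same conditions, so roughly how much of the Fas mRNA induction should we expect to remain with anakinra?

Should Fas simply fall tenfold too? That assumes both transcripts track receptor activity in the same way, so I need to know how much signal gets through.

Where does the cytokine go when anakinra is present? The two proteins have similar masses and broadly similar receptor affinities. Anakinra is in about eightyfold molar excess, and the hour's head start lets it bind. But binding is reversible. IL-1β could still occupy around one percent of receptors. Is that negligible? Probably not, since cells can respond to very few occupied IL-1 receptors. I would treat these wells as receiving a low dose of IL-1β.

Does your control transcript show otherwise? The tenfold drop is relative to cytokine alone. IL-1β mRNA often starts very low and rises enormously. If it rose a hundredfold, it would still be tenfold above vehicle. Anakinra would be working while signaling continued.

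What would Fas do with that leftover signal? Genes differ in their dose responses. A strongly induced cytokine transcript can keep climbing after a modestly induced gene has plateaued. Fas is already expressed in tubular cells, and I suspect it is the second kind. If so, most receptor activity could disappear with little change in Fas.

Could the measurement mislead us? Shared cDNA, two reference genes and anakinra-only wells make technical artifacts a smaller concern. The qPCR itself is routine.

So yes, send the cDNA, but plan for half or more of the Fas induction to remain, possibly nearly all. That size is a tentative inference. I am much surer that the tenfold drop cannot be carried over to Fas. Before committing to the acetylation study, titrate anakinra to a thousandfold excess or beyond, and choose the condition using Fas mRNA itself relative to vehicle.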